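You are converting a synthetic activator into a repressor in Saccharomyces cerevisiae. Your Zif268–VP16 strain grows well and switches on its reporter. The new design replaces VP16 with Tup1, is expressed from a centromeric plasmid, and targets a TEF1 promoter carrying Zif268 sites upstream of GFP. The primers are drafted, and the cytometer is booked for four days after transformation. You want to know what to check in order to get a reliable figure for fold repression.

Change the DNA-binding domain to TetR before ordering anything. Zif268 fused to Tup1 or the Sin3 C-terminus can leave you with no pickable colonies after a week, instead of the usual two or three days. A centromeric plasmid and a moderate promoter do not prevent this.

The likely cause is off-target silencing. A site of length L occurs by chance about 2G/4^L times in a genome of size G, giving roughly 90 matches for a nine-base site in yeast. Stray activation may be tolerated, but silencing one essential gene could stall growth, so your healthy activator is no assurance. TetR has a 19-base operator and allows normal colony growth with the same corepressors.

1. Fuse TetR, a linker containing an SV40 nuclear localisation signal, and Tup1, in that order. Expect repression of around a hundredfold or more. Cyc8 or Mig1 residues 123–504 also work, while the Sin3 C-terminus is much weaker.
2. Express the fusion from the HAC1 promoter, which is enough to silence a strong target.
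3. Insert four tet operators into the TEF1 promoter in place of the Zif268 sites. Insertions can alter expression, so use this modified promoter without repressor as your baseline.
4. If you must keep Zif268, build the TetR version alongside it and confirm growth before booking measurements. Weaker or inducible expression is an unproven remedy.
5. Test each fusion in the final strain, because tolerance can depend on genetic background.
6. Inspect single-cell fluorescence. Expect most cells to be dark and up to about a tenth to be brighter, possibly through plasmid loss. Confirm that 50 µM tetracycline restores expression throughout the population.

The growth evidence is limited and qualitative, and the off-target binding is inferred. It does not rule out longer zinc-finger arrays. You can check any candidate by plating its transformants beside an empty-vector control.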